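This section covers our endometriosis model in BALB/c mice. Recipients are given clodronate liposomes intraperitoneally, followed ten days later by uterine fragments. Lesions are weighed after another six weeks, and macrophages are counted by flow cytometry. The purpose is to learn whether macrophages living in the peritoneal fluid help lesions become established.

1. Dilute 12.5 µl of 5 mg/ml stock to 250 µl with PBS. This 0.0625 mg dose can clear resident cavity macrophages without overt neutrophilia, but expect it to kill most Kupffer cells too. The evidence is limited and comes from C57BL/6 mice, so verify both effects in our strain.
2. Harvest lavage, liver and omentum, with controls, after 24 hours, at implantation and at lesion collection. Lavage alone misses distant losses, and repopulation hides them later.
3. Count all F4/80-high, CD11b-intermediate liver cells, then report the percentage expressing TIM4. New arrivals initially lack it, so restored numbers with a lower percentage reveal turnover.
4. Separate omental macrophages by CD102 before assessing TIM4, because most TIM4 normally lies in the CD102-positive subset.
5. Confirm endpoint origins by fate mapping, because recruits can gain TIM4 over these weeks.
6. Give an additional depleted group 100,000–200,000 congenic cavity macrophages on day 8, checking lesion rescue and where donors settle. Without independent evidence, lesion changes cannot be assigned to one tissue's macrophages.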